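A hasty reader would decide that bacteria engineered to grab a viral envelope protein barely work, because non-infectious particles without that protein stick to them quite well too. But those blank particles have their own stickiness, probably from sugar-bearing proteins. Using them as zero conceals much of the real capture.

The same reader might decide that gut bacteria don't affect a rat's blood metabolite, because swallowed and injected vancomycin both lower it. Yet the injected antibiotic may reach the gut through bile. In each case, two groups look alike because the control also produces the signal.

**Exercise**

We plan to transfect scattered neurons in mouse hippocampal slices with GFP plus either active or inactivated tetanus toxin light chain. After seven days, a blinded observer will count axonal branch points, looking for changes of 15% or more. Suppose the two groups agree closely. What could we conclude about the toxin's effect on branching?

**Solution**

We could say only that the two constructs give similar counts. The inactivated chain corresponds to the blank particle and the injection, since it is trusted to lack the one property under test. If it moved branching the same way as the active chain, we would wrongly report an unaffected axon. The bacterial background can be lowered with a competing sugar, but we have no such blocker here and must measure the control's contribution.

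In flies, the inactivated toxin IMPTNT-V can slightly alter branching and may keep some activity. Whether the mouse construct does is an open question. Include neurons given GFP alone, in slices from the same animals. Estimate active minus GFP, inactivated minus GFP, and active minus inactivated, with confidence intervals. If both constructs shift equally, residual activity and nonspecific effects both remain possible. Rule out a 15% effect only if the interval for active minus GFP excludes it.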